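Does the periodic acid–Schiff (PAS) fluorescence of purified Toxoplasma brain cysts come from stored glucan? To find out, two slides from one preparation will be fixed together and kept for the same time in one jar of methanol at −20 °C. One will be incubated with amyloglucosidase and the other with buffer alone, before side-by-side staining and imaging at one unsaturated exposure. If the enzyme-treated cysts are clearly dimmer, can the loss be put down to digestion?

Represent the buffer-only signal as S₀ = b + c(G + R). Here b is background, G is digestible glucan, R is other stainable material, and c describes how brightly material stains after a given handling. If the enzyme removes a fraction f of the glucan, its slide gives S₁ = b + c′[(1 − f)G + R].

A lower S₁ would be ambiguous if c′ could be smaller than c. That concern arises when preservation is mixed: in mouse brain cysts of one type II line, methanol fixation and storage give weaker PAS fluorescence than paraformaldehyde with cold buffer, while leaving the general time course recognizable. It is why a new quantitative series should keep to 4% paraformaldehyde for 30 minutes and phosphate-buffered saline at 4 °C.

These two slides, however, share a preparation, a jar, a storage time and a staining run. Only the enzyme differs, so c′ = c and

S₀ − S₁ = cfG.

Methanol may make this difference smaller, but the expression is positive only if glucan is removed. Make the usual paired comparison and attribute the loss to glucan digestion.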